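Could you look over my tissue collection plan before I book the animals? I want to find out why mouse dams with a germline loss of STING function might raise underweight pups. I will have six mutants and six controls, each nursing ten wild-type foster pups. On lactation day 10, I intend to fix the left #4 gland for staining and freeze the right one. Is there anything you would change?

Add the thoracic #3 gland from all twelve dams. In this design, mutant #3 glands are involuted by day 10 while #4 retains normal involution markers. Your left and right samples come from the same position, so both would miss it.

During nursing, weigh the pups daily, note which teats they use, and record and replace any that die. At dissection, inspect all five pairs. Fix #3 and #4 separately overnight in chilled 4% paraformaldehyde, and stain for morphology, pSTAT3, cleaved caspase-3 and pSTAT5. Call a gland involuted when it has lost alveoli, the first two markers are up, and the third is down.

Compare your six mutants with your six controls at each position. Then test whether the within-dam gap between #3 and #4 differs by genotype.

If, as seems likely, the loss of #3 helps to hold the pups back, you would expect it to begin before their weights fall behind. Book this cohort with both positions, and follow regression confined to #3 with a collection on days 1–2.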